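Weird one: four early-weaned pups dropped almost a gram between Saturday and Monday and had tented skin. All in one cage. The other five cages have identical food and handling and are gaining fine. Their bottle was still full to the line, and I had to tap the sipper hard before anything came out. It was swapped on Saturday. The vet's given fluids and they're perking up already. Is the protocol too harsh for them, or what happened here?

This looks like a blocked or airlocked sipper. The bottle went on Saturday, stayed full and wouldn't flow, and only that cage became dehydrated. With five other cages gaining, it doesn't suggest the protocol is too harsh, though early-weaned pups have little reserve when water fails.

Replace the bottle and sipper if you haven't already, and inspect the old one for a stuck ball or debris. Give those four hydration gel and wet mash on the floor, keep them warm, and weigh them daily. They should regain the weight within a day or two. If any stall or decline with working water, get the vet back to look for another cause.

Check the other bottles from Saturday's batch today. From now on, touch each sipper tip for a drop after seating it in the cage, and confirm that the smallest pup can reach it. Keeping gel in every cage for the first week after weaning provides a backup, and weekend weights would catch a failure a day sooner.

Log the incident with the facility and flag the cage in your data, because up to two days without water is a stressor in itself. Decide now, before seeing results, whether to exclude it or report the analysis with and without it. The other cages can carry on as planned.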